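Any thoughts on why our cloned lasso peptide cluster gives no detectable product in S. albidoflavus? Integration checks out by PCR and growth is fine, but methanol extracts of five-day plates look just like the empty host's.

My best bet is that the cluster isn't being transcribed, as native promoters often stay silent in a new host. Run RT-PCR on the precursor and cyclase genes at days two and three, with a no-RT control. If either is weak, put the operon behind kasOp* or ermEp*.

If both are expressed, suspect detection or medium. Lasso peptides are easily missed by UV, so search LC-MS data for doubly and triply charged ions of the core minus water, allowing for other cleavage sites and modifications. Try three liquid media, extracting pellets with methanol and supernatants with HP-20.

Failing that, sequence the whole insert and check that it includes the leader peptidase, its small recognition protein and any exporter. If it's complete, move it into S. lividans or S. coelicolor M1152.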